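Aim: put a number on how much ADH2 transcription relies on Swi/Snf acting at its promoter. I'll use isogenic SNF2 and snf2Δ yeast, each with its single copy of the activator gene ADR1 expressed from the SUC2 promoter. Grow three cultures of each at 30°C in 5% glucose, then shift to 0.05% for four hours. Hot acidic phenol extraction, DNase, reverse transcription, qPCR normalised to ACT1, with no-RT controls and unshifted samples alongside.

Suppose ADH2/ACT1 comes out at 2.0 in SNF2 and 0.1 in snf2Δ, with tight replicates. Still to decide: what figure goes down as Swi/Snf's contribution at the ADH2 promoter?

ADH2 transcription needs Adr1, and in these strains all Adr1 comes from the SUC2 promoter. That promoter is repressed in high glucose and depends strongly on Swi/Snf for derepression; the snf mutants are named for their failure to ferment sucrose. After the shift, SNF2 cells will make Adr1, while snf2Δ cells will make very little.

Could that shortage explain much of the gap? Yes. Without Adr1, ADH2 stays largely off even with Swi/Snf intact, so it could explain nearly all of it. ACT1 normalisation and unshifted samples cannot separate the two effects.

No figure goes down for the ADH2 promoter. The drop from 2.0 to 0.1 is 20-fold, or 95%, but record it only as the total effect of deleting SNF2 in this construct.

Next: express ADR1 from a promoter that needs little Swi/Snf, confirm comparable Adr1 protein in both strains by western blot, and check the co-regulating activator Cat8 too. Then repeat the shift, adding Snf2 ChIP at ADH2 to support direct action.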